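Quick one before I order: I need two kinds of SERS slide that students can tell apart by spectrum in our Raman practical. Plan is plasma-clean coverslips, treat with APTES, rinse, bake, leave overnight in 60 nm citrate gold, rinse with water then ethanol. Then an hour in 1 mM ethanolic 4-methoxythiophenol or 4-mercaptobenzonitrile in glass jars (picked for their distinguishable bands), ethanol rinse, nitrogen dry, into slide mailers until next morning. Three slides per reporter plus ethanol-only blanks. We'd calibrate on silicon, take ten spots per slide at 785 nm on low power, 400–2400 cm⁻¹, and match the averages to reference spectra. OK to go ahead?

Picturing a gold particle arriving at the coverslip, I see a negative citrate surface meeting protonated amines and sticking. Rinsing and baking the APTES first limits loose silane that could aggregate the colloid. My first doubt is that the particles repel each other and land apart, while isolated 60 nm spheres enhance only modestly at 785 nm. However, overnight deposition followed by ethanol, thiol exchange and drying usually leaves some pairs and small clusters, whose gaps respond well at that wavelength. Brightness will vary between spots, but you only need identity from a ten-spot average.

Each thiol then has an hour at 1 mM to displace citrate and bind, which is ample. The rinse removes unbound reporter, and the remainder spends the night dry and anchored through sulfur. Air oxidation and airborne contamination should be minor over that time, and little can transfer between slides held apart in a mailer. The nitrile meets nothing harsh enough to hydrolyse it appreciably. Under the laser, neither molecule has the nitro or amino group that makes some reporters couple into new species, and low power limits heating.

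Will the spectra look different enough? Both have strong ring bands near 1075 and 1590 cm⁻¹, but only the benzonitrile has a band near 2225 cm⁻¹, which your range includes. That corresponds to roughly 950 nm, where silicon detectors are less sensitive, but the band is strong and sits in an otherwise quiet region. The methoxy compound also has its own fingerprint, including a band near 800 cm⁻¹.

Glass can give a broad background around 1400 cm⁻¹ with this laser, but it will not mimic the nitrile, and your ethanol-only blanks will show it along with any citrate residue. Binding removes the S–H band and shifts some others slightly relative to the free compounds, without obscuring which is which.

I am fairly confident that none of these risks will stop students from telling the slides apart, so go ahead and order as planned.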